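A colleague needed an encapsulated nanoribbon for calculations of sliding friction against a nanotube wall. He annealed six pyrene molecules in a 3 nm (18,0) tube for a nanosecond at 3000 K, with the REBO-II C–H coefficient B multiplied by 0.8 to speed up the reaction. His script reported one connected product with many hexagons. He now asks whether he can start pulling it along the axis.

The pulling should wait, because he may be about to measure the friction of a cage. Connectivity and hexagons cannot distinguish one from a ribbon. Cutting B by a fifth lowers the C–H well from 4.53 to about 3.2 eV, far below the roughly 3.7–4.0 eV that permits fusion while preserving the hydrogen caps that keep a ribbon flat. He can verify this by minimizing V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with his C–H parameters.

He should restore B and regrow the structure with β shifted from 1.4344 to about 1.54 Å⁻¹, allowing freed hydrogen to rebind. A sweep across 1.50–1.57, spaced by 0.01, should locate pyrene's range. An acceptable structure is rich in hexagons, visibly open, within roughly 0.8 Å of its best-fit plane on average, and carries about 0.3 hydrogens per carbon. Closure with bare edges means β is too high, whereas unfused, hydrogen-rich pieces mean it is too low.

Since the effect of initial packing is unestablished, he should compute friction for several independently grown ribbons.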